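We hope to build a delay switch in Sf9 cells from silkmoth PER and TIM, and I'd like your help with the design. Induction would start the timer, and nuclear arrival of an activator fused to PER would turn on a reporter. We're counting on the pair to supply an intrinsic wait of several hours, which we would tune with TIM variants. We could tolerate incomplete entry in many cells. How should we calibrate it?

An hours-long wait combined with incomplete entry would make me question whether the timer is intrinsic to your two proteins. The Drosophila pair shows that combination in one S2 subline, and added importin α1 removes about half the wait while making most cells nuclear. In flies, extra importin α1 does not alter the behavioral period. Moth proteins in Sf9 cells might behave differently, so measure their response before tuning TIM.

Build a constitutive plasmid for the moth counterpart of fly importin α1, which is the natural candidate. Use the intact protein, since removing the importin-β-binding domain stops it from driving import. Transfect your inducible wild-type pair with this plasmid or an equal quantity of empty backbone. At two, four and eight hours, assign at least 100 cells per condition to nuclear, uniform or cytoplasmic categories from coded images. Score location directly, because reporter expression adds its own delay.

If the two conditions look alike, build the switch without the importin. If entry becomes faster or more complete, list importin dose in the switch's specification and calibrate every TIM variant with and without it.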